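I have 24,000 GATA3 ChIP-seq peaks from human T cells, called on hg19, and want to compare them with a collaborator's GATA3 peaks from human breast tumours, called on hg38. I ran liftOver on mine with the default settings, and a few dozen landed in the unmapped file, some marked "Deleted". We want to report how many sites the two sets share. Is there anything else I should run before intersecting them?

You can go ahead with the liftOver output. Its failures need more attention when peaks are mapped between species as distant as human and mouse. There, any one alignment pipeline misses a good deal of orthologous sequence, and you would consult an independently built multispecies alignment before calling a peak non-alignable. Both of your peak sets are human. The two assemblies are nearly identical over most of their length, and converting between them is the job these chains were made for.

Keep the default settings. Set aside the unmapped peaks and record their number as not converted to hg38. They generally reflect places where the assembly was revised, so give them no evolutionary interpretation.

Make sure that both files use the same chromosome names, and filter both with the same hg38 blacklist. Then run bedtools intersect with the -u option, giving your converted peaks as -a and the tumour peaks as -b. Divide the resulting count by the number of your peaks that survived conversion and filtering, and report that as the shared fraction.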